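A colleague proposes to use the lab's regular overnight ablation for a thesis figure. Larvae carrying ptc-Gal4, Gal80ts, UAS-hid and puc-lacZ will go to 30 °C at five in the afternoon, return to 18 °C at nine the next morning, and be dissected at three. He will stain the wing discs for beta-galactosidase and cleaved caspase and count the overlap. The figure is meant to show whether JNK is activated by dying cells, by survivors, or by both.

This plan needs a second schedule. After 16 h of hid and 6 h of recovery, puc-lacZ is raised in survivors and strongly reduced in dying cells, so he would probably answer "survivors only". With a 6 h pulse and the same recovery, both populations are labeled.

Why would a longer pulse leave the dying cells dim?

The cause hasn't been settled. Apoptosis might deplete reporter that those cells made earlier, or the cells dying at that stage might truly have little JNK activity. The overnight stain cannot distinguish the two.

He should raise siblings at 18 °C, give them 6 h at 30 °C, and dissect after 6 h back at 18 °C, accepting less killing. He also needs identically shifted discs without hid and a set fixed as the short pulse ends, when caspases are active but the reporter has hardly moved. GFP should mark the driver domain.

The figure should wait for this comparison. If the schedules label different cells, he should run a time course and present each pattern with its timing. If they agree, he should keep his routine and restrict the claim to the times examined.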